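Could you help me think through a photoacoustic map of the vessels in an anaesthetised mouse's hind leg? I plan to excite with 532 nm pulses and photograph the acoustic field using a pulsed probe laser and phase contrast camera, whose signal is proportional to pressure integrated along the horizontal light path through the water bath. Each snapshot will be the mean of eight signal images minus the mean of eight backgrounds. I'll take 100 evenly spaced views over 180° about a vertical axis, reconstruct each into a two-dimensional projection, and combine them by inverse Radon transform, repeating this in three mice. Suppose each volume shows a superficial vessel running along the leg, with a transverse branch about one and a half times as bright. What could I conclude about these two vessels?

Each snapshot records line integrals of pressure, and propagating that field back to the moment of excitation gives a projection of the initial pressure. The inverse Radon transform then recovers local values from those projections.

The transverse branch will look very bright in views where it lies along the probe beam. Could that carry into the volume? That long path is exactly what the transform accounts for, distributing the signal along the branch's length using the other views. A bias would need something like missing angles or a nonlinear response, and you have 100 even views over 180° with a signal proportional to pressure.

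You can therefore conclude that there is a superficial vessel with a transverse branch whose initial pressure, at your resolution, is roughly one and a half times as high. That means more light absorbed per unit volume, which at 532 nm is mainly by haemoglobin. The branch may be better illuminated or fill more of each resolution element, so compare the two vessels' depths and widths to see why.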